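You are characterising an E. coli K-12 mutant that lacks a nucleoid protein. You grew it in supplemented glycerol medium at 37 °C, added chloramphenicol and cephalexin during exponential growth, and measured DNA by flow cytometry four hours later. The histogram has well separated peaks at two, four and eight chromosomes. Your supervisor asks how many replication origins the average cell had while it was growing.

**Question 1. Does this histogram give the number your supervisor wants?**

It gives an upper bound, provided that division stopped and replication finished. Chloramphenicol blocks translation within seconds in permeable cells, but initiation persists longer than in rifampicin. One likely but unproven reason is that continuing transcription near the origin helps it fire. Cells about to initiate therefore move from two to four, or from four to eight. Their extra rounds run to completion, so the peaks look excellent and waiting longer changes nothing. Label the result "chromosomes per cell after chloramphenicol runout" and note that it could exceed the origin count by roughly a quarter.

**Question 2. How do you obtain a reportable count?**

Grow a new exponential culture and add rifampicin at 300 µg/ml together with cephalexin at 36 µg/ml. Incubate for about four hours, taking successive samples from this unfamiliar mutant until the histogram no longer changes. Fix, stain and measure the cells as before. Confirm that the peaks are discrete. If completion is doubtful, check by qPCR that the origin-to-terminus ratio approaches one. Neither check proves that initiation stopped promptly. Finally, calculate Σ n·f(n), where f(n) is the fraction of cells containing n chromosomes.

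**Question 3. How do you know this advice holds for your mutant?**

You must test it, because experience in different laboratories is mixed. Divide one culture between rifampicin and chloramphenicol (200 µg/ml), including cephalexin in both. Divide the chloramphenicol mean by the rifampicin mean to estimate the excess, and look for cells displaced into higher peaks.

Rifampicin itself is not proven to act instantly, and it can fail if DnaA is hyperactive or strongly overproduced. If initiation continues or peaks remain unresolved, do not count origins from that histogram. Measure the origin-to-terminus ratio in untreated cells, which describes replication without giving origins per cell.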